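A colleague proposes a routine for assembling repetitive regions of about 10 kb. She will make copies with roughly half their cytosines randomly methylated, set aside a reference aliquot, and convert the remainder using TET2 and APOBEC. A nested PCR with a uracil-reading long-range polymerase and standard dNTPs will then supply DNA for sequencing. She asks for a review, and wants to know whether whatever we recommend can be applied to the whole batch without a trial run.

The plan needs one change: 5-methyl-dCTP should be in the nested PCR as well as the initial copying, with a polymerase that accepts it. Long molecules marked this way amplify efficiently in its presence, while the standard mix she proposes produces little or nothing. She could easily mistake that for template damage.

Some parts are dependable as they stand. Initial copying with dCTP and 5-methyl-dCTP at 1:1 methylates about 40–60% of cytosines. The reference aliquot allows the original bases to be restored. Methylcytosine pairs with G, so adding it later preserves the pattern.

The improvement at her own loci does need a trial. It rests on one passing observation in a human region, and neither its size nor its cause is established. The best ratio after conversion is also unsettled, making 1:1 just an opening guess, and the effect on fidelity is unknown.

She should run paired reactions from one converted sample, with and without the additive, under matched total cytosine nucleotide, magnesium and cycling. Should both fail, she should check template integrity, primers and polymerase. Otherwise, the batch gets the additive only if it yields the stronger full-length band.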